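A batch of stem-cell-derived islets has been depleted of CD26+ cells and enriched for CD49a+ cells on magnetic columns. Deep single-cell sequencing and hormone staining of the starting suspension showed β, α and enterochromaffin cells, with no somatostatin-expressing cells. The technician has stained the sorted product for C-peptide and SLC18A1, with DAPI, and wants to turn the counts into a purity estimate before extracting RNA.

A sort can only redistribute the cells that enter it. If a cell type starts with N cells and a proportion r survives both selections, it contributes N × r cells. Its final share is that product divided by the sum of the products for all types.

For δ cells, r can be large enough to make them around a sixth of the CD49a+ fraction. Labs disagree on this, so cultures containing δ cells need their own check with C-peptide and somatostatin. SLC18A1 would leave those cells unidentified.

Here, however, the input contained no somatostatin-expressing cells. With N effectively zero, N × r is negligible whatever the beads retain. The existing panel is appropriate, and it identifies a contaminant known to be in the input.

Count several hundred well-separated DAPI+ cells, calling the total n. Estimated β purity is p = C-peptide-only cells/n. Binomial sampling gives a variance of p(1−p)/n, so the 95% margin is about 1.96 × √(p(1−p)/n). Report this alongside the SLC18A1+ fraction and proceed with extraction.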